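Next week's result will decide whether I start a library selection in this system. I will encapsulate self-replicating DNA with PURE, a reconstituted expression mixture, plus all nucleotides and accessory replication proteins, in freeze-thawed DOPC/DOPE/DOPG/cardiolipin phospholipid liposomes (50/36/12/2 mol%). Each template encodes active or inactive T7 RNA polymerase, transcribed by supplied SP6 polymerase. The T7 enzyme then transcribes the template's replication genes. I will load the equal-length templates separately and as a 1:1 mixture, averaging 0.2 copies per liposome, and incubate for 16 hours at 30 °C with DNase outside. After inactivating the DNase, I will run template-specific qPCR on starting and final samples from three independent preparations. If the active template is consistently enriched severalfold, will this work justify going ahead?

Selection requires each polymerase to benefit mainly the DNA that encoded it, so how often will templates share a liposome? At 0.2 copies in total, the mixture averages 0.1 active copies per liposome. With random loading, an inactive template therefore has about a 10% chance of an active companion. Those passengers cap enrichment at roughly tenfold per round, which leaves room for a severalfold result. In a library where active variants are rarer, such sharing would be less frequent.

Could the enzyme or the replication reaction escape that confinement? T7 polymerase is about 99 kDa and cannot cross an intact bilayer, while DNase destroys templates outside. Freeze-thawing mixes contents, but does so before expression. Any later fusion would help inactive templates and pull the ratio toward one, so it could not create the enrichment.

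What if SP6 polymerase transcribes the replication genes directly? The two polymerases strongly prefer their own promoters, although some readthrough is possible. That background would replicate both templates alike, again shrinking the difference. The separately loaded inactive template will show how much replication occurs without T7 activity, and the separately loaded active one will show what that activity adds.

Might the measurement itself favor the active template? Equal lengths remove the obvious advantage in loading, copying or recovery. A constant detection bias between the qPCR assays largely cancels when the final ratio is divided by the starting ratio, as does the loss of unencapsulated DNA. Inactivating the DNase protects the templates when they are released. A fourfold shift is about two cycles, well beyond ordinary qPCR scatter, and three independent preparations guard against one lucky batch.

Yes, I am fairly confident that consistent severalfold enrichment would justify starting the library selection. It would show that polymerase activity favors its own gene in direct competition, despite imperfections that mostly work against that outcome, and even a fourfold advantage can compound usefully over successive rounds. Go ahead as planned.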